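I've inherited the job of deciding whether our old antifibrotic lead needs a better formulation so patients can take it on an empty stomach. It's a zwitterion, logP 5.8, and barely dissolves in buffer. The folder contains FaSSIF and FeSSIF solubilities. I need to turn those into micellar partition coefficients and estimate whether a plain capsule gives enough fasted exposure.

Neither medium contains fatty acid, so I could flatter the capsule. Oleic acid might halve fasted solubility and push fed solubility up or down with pH. That's known from just one compound, so I'll measure ours.

I'll run matched media with and without oleic acid/cholesterol: 0.53/0.027 mg/mL fasted at pH 6.5, and 6.5/0.72 mg/mL fed at pH 5, 6.5 and 7. I'll fit the standard and supplemented pairs separately, simulate with each, and report both, leaning on the supplemented prediction until fasted clinical exposure can settle it.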